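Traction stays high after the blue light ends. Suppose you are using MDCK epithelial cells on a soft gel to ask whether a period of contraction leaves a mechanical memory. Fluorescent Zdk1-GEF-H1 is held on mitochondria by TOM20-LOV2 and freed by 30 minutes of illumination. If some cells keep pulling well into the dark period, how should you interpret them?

First rule out GEF-H1 that is still free. Darkness resets LOV2 without guaranteeing that cargo rebinds, so continued pulling may just reflect continued stimulation. There are anecdotal signs that this anchor recaptures poorly and aggregates. In U2OS cells, even the redesigned NTOM20-CCL-moxBFP-CCL-LOV2 fails in roughly half of cells after extended light. The fraction for MDCK cells is an open question.

To check, image the cargo at rest, after release and across about 30 dark minutes. Sample the cytosol away from nuclei and packed mitochondria. Recovery means that this signal heads back to its resting value as mitochondria regain fluorescence. Repeat with a short pulse that frees a comparable amount.

The cause of failure is unsettled, so let the pattern choose what you try. Shorten the exposure if only the long one fails. Vary the plasmid ratio if failure goes with expression. Compare the two anchors if it goes with aggregates. Leave the anchor alone if recapture is complete.

Report and set aside cells that don't recover, and assess mechanical memory only in the rest.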